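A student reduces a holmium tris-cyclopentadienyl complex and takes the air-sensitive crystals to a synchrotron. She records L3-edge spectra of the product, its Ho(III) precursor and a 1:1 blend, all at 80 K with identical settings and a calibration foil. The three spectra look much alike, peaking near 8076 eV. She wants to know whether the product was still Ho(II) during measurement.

**Why can't peak position settle this?**

The added electron enters a diffuse 5d orbital, lowering the peak by only about 0.5 eV, so intact Ho(II) looks oxidized.

**What should she examine instead?**

She should compute d²μ/dE² for each normalized spectrum, using the same grid and light smoothing. The precursor's faint shoulder gives an extra minimum near 8073 eV, which vanishes on reduction.

**What would show that the product survived?**

That minimum must be absent from the product but visible, weakened, in the blend at comparable noise. This indicates predominantly Ho(II), without quantifying purity.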